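A crosslinker's job is to tie polymer chains together. Add too much 1,3-diaminopropane to an acetoacetate polymer, though, and the material softens more readily on heating. Probably, linkers caught by one end bite back on themselves, spending a site without making a bridge.

Now think of growing adult lung organoids. You can force strong markers of gas-exchanging cells by withdrawing growth signals and blocking certain kinases, and then struggle to get living single cells out. That cause is unknown, but in both examples the hardest push gives less of what you can use.

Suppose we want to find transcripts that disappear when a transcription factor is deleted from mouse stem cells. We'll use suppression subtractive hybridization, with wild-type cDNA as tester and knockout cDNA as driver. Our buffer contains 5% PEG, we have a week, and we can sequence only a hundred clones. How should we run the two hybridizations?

With so few clones, you'll want to stretch the first hybridization to clear shared sequences. Time is then your excess linker, or your severe medium. Your bridges, or living cells, are hybrids carrying both adapters, and they must form afterwards from whatever stays single-stranded. Go much past 18 hours, leave the buffer alone, and annealing is so sluggish that you may have no library to sequence.

Our other examples suggest easing off, and 8 hours would give product, with weaker enrichment. But here you can profit from a long first step if you force the second along. Take 45 hours at 68 °C. Bring the samples together without melting them, lift PEG from 5% to 15% so that the remaining strands meet more often, and wait 24 hours before filling in and amplifying.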